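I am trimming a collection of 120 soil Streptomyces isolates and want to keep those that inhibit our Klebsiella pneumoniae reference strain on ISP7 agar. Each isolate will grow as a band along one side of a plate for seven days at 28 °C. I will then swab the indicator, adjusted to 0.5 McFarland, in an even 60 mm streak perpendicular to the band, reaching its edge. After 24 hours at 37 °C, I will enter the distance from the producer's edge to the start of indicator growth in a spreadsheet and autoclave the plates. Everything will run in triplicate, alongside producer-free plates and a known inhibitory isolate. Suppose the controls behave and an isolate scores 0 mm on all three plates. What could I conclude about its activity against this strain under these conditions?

A score of 0 mm tells you that Klebsiella grew at the producer's edge. Getting from there to "no inhibition" requires that any inhibition be strongest at that edge and complete enough to leave a gap.

Several other doubts are small. The producer-free plates show that the indicator grows on ISP7, the known inhibitor shows that the assay can produce a zone, and three matching plates make a swabbing accident unlikely. An isolate might make antibiotics only on another medium or after longer growth, but you have deliberately limited the question to these conditions.

Must the edge be the worst place for the indicator? An antibiotic should be most concentrated there, but over seven days a Streptomyces band also releases enzymes and metabolites and changes the local pH. Some of those changes can feed the indicator or weaken an antibiotic. If a protective enzyme stays near the band while a small inhibitory molecule diffuses farther, Klebsiella could grow at the edge, disappear for a stretch, and resume beyond it. Your rule would give that plate 0 mm, exactly as it would a healthy, continuous streak. It would do the same for a streak that reaches the band as only a thin film.

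I expect most zeros will be true negatives, and I cannot say how often these patterns will occur among 120 isolates. But they would repeat across triplicates, and your controls would look perfect. Once the plates were autoclaved, nothing in the spreadsheet could stop you from discarding an active isolate.

From the number alone, then, conclude only that there was no clear zone adjoining the producer. Before autoclaving, compare the whole 60 mm streak with the producer-free control and record any gap or thinning, wherever it lies. Keep isolates that show either reproducibly. If growth is full and continuous on all three plates, you can reasonably drop the isolate as showing no visible inhibition of this strain under these conditions.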